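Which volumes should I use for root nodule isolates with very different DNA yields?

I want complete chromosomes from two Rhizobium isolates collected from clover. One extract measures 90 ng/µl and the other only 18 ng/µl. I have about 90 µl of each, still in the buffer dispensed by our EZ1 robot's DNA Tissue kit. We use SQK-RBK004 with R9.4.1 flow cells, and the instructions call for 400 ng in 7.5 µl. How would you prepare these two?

Most people would start with 4.4 µl of the stronger extract and a full 7.5 µl of the weaker one. Both could give poor libraries, because EZ1 buffer reportedly interferes with the transposase step once you exceed 2 µl. Decide instead by asking how much DNA fits in 2 µl.

For the stronger extract, that is 180 ng. Add 5.5 µl of nuclease-free water and carry on. Chromosomes can close from about 125 ng, so cleaning this one is unlikely to help.

For the weaker extract, it is just 36 ng. That might work, but it is far enough short that I would replace the buffer. Bind the extract to 1× AMPure beads, mixing by flicking to protect long fragments, then wash and elute in about 20 µl of water. Measure it again, divide 400 by the new concentration, and use that many microlitres, up to 7.5. Fill any remainder with water.

Support for the 2 µl figure is thin. You can test it by giving several untreated volumes and a cleaned sample their own barcodes.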